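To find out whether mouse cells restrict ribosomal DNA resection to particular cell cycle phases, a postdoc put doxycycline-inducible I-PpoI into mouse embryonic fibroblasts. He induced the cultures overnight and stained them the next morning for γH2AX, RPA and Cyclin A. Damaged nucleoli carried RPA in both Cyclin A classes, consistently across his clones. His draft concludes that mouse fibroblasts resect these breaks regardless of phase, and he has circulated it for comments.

The conclusion needs earlier samples. In human cells given I-PpoI mRNA, resection starts mainly in S/G2 and appears in G1 a few hours later, possibly because repaired sites keep being cut. Overnight induction could erase such a difference in every clone alike.

The human timings may not transfer to mouse cells or an inducible promoter. He should try 0, 1, 2, 4 and 6 hours, extending the series if expression is slow. The decisive sample is the earliest in which both classes are clearly damaged and S/G2 RPA exceeds background.

At that point, γH2AX and preferably nuclease staining should be comparable between classes. An induced inactive enzyme supplies the threshold for RPA, counted in and around nucleoli. He should plot the proportion of damaged cells that are positive in each class, then test for MRE11 dependence and RPA2 Ser4/Ser8 phosphorylation.

Early separation followed by convergence would show phase-dependent prompt resection, with G1 resection after extended exposure. For now, he can say only that both classes accumulate RPA overnight.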